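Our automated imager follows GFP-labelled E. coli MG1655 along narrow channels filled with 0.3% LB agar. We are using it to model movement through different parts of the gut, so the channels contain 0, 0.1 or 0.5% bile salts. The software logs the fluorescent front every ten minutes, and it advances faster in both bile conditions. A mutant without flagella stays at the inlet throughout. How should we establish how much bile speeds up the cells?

First find out whether the channels offer equal resistance. Bile salts can make 0.3% agar softer at these doses, which could speed the front by itself. Your mutant cannot rule this out, since it may stay put in either gel. The evidence for softening is limited and gives no correction factor, so test your own preparation.

1. Cast sterile gels at each bile dose with 3.0, 3.5, 4.0 and 4.5 g agar per litre. At assay temperature, compare how far identical beads sink in a fixed time against your bile-free control.
2. Run the closest firmness match and neighbouring agar concentrations, with and without bile, because pore structure may still differ. Never match by front speed.
3. Plot front speed against firmness. One shared curve means softening could explain the result.
4. Load gently washed cells, grown with or without bile, into identical bile-free channels and read early. Finding no difference may only mean that the response faded.
5. Film cells kept in broth with and without bile. Compare motile fraction and path length per second, and give this the most weight.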